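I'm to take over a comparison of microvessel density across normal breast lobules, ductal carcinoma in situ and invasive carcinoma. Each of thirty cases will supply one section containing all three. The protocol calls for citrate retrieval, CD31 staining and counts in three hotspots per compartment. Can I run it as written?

Uneven fixation between blocks is the obvious worry, but each comparison sits within one section.

What bothers me is that one marker decides membership throughout a changing population. Real members without it simply go unrecorded. *Listeria* screens lose true matches that way, since near-identical isolates can lack the gene used to flag their lineage.

My lost matches would be lobular capillaries, and choosing CD31 hotspots could steer me past whole beds. I'd overstate vessel growth during progression.

Most normal lobular capillaries can be CD36-positive without detectable CD31 or von Willebrand factor. Carcinoma vessels are mainly CD31-positive and CD36-negative, and those around in situ lesions span both patterns. Other labs' findings are inconsistent, so I'll check a few cases first. I'll co-stain CD36 and CD31, choose fields by anatomy, drop adipocytes and validate CD36-only profiles by red cells and laminin. Then I'll count vessels with either marker once and report each class's share.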